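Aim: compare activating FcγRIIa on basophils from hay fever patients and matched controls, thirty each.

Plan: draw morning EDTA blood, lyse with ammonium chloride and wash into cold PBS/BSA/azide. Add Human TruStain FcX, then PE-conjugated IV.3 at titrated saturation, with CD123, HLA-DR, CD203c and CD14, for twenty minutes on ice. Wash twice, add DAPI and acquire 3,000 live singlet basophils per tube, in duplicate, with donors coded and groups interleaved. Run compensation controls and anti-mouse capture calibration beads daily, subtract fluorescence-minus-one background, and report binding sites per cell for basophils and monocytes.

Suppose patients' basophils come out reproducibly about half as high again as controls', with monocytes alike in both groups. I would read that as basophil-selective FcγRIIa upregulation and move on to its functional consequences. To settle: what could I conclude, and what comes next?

The calibrated signal counts PE-labelled antibody attached to each gated event, whichever molecule holds it there. Basophils carry little FcγRIIa and abundant inhibitory FcγRIIb, whose extracellular region is very similar. IV.3 strongly prefers IIa, but that preference is not absolute, and at saturating concentrations weak binding to plentiful IIb could supply much of a small signal, though laboratories report mixed results on this cross-binding. Basophils with no IIa increase could then give this result if patients simply had more IIb.

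The existing controls do not settle that question. TruStain FcX reduces binding through the antibody's Fc portion but cannot be assumed to prevent recognition through its antigen-binding sites. Fluorescence-minus-one subtraction omits the antibody altogether, and beads calibrate quantity without establishing specificity. Equal monocyte values argue against a general staining difference, but their abundant IIa would conceal a small additional contribution.

Adherent platelets offer another explanation, because they carry genuine FcγRIIa and are small enough to pass a singlet gate. EDTA reduces their attachment, making this less likely, but does not guarantee their absence. A few platelets would matter much more on a dim basophil than on a bright monocyte. Other concerns are weaker. The marker combination separates basophils from plasmacytoid dendritic cells and monocytes, DAPI excludes dead cells, and cold staining limits internalization. Interleaving makes instrument drift improbable.

The supportable conclusion is increased IV.3 binding to basophil-gated events, with a substantial risk that it does not represent FcγRIIa upregulation. Two checks should precede functional work in a subset of both groups. First, repeat the staining after blocking with an Fc-silent, IIb-selective antibody such as 2B6, using cells expressing each receptor alone to verify that the block spares IIa and removes any IV.3 binding to IIb. Second, add CD41 and exclude platelet-bearing events. A difference surviving both would support the proposed reading with reasonable confidence. The present ambiguity is fairly certain, although its cause is not, and it matters because increased IIb would predict the opposite functional effect.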